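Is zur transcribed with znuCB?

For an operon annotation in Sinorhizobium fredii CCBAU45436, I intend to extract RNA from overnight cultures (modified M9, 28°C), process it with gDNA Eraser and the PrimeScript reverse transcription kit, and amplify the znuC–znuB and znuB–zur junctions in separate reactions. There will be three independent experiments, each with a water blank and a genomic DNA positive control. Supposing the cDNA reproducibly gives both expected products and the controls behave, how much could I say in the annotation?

A junction product shows that some template spans both genes, so the question is whether anything besides a shared mRNA could supply it. Modified M9 and overnight growth may alter zinc status and transcript abundance, but cannot join separate messages. Extraction can break RNA, which would lose junctions. The water and tubes could introduce contaminating DNA, which the blank checks at the PCR stage.

Extraction also carries over genomic DNA, and neither planned control tests for that. However, gDNA Eraser is there to digest it, and its activity is suppressed during reverse transcription so that the cDNA survives. To mislead, enough DNA spanning both junctions would have to escape digestion in all three preparations. Traces can give faint bands at high cycle numbers, but are much less likely to give strong bands at moderate ones. Running the same treated RNA without reverse transcriptase would check this cheaply and document it for the annotation.

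The kit's random primers copy RNA from either strand, so an antisense transcript could also give products. It would have to cover both junctions at appreciable abundance, which is a less likely explanation than ordinary transcription through adjacent genes in the same orientation. Separate reactions likewise leave open two overlapping transcripts, although a single message is the simpler reading.

Clear, reproducible products would therefore support annotating znuC, znuB and zur as an operon. Suitable wording is: "RT-PCR across the znuC–znuB and znuB–zur junctions indicates that zur is co-transcribed with znuCB in modified M9 at 28°C." The reactions without reverse transcriptase should be reported alongside and are expected to be blank, with any comparable band calling for further DNase treatment. The result would not locate the transcript ends, measure what fraction of zur RNA is polycistronic, or exclude an additional zur promoter.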